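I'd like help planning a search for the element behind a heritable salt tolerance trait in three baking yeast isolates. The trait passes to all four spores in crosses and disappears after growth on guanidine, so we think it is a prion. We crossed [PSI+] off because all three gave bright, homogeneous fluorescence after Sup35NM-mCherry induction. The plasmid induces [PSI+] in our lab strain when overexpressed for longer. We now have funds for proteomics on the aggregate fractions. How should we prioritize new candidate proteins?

Put Sup35 back at the top of your candidates, or you may spend the budget rediscovering [PSI+]. Homogeneous fluorescence is what most [PSI+] cells show with an mCherry fusion. Proteolysis is the suspected cause, as it would leave fluorescent pieces that cannot be recruited into aggregates. Your plasmid's ability to induce the prion does not show that it can display one.

Work in this order.

1. Reopen the status of all three isolates and switch to Sup35NM-GFP. Don't try to rescue the old reporter with PEP4 or PRB1 deletions or MG132, which do not bring the foci back.
2. Transform the isolates, their guanidine-cured derivatives, an established [PSI+] strain and a [psi-][pin-] strain.
3. Induce them side by side in 50 µM copper sulfate, using the earliest time at which the established carrier has clear foci. Unless it does, you cannot exclude [PSI+] from anything.
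4. Measure the percentage of cells with foci against both controls. List rings and rods on their own, since these point to aggregation newly triggered in [psi-][PIN+] cells.
5. Run semi-denaturing agarose gels on the untransformed isolates, cured derivatives and controls, and probe for SDS-resistant Sup35. Losing salt tolerance on guanidine does not identify the prion, because that treatment cures others too.
6. If you need to explain the old images, make non-denaturing glass-bead lysates of both controls with each reporter. Mix with room-temperature SDS buffer, without boiling, and scan the SDS-PAGE gel for fluorescence, wells included. In the carrier, less well signal and more fragment signal than with GFP would suggest cleavage.

Then let the outcome direct the search. If the tolerant isolates have foci and Sup35 polymers that vanish on curing, first test whether introducing [PSI+] into the cured derivatives restores tolerance. If both assays are negative and the controls work, go ahead with proteomics, and prioritize proteins that are aggregated in the tolerant isolates but soluble after curing.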